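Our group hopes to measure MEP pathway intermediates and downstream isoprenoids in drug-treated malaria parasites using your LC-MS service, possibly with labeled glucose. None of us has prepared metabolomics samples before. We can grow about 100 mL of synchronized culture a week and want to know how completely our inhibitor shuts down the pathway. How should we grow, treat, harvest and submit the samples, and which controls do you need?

Use a short drug treatment with a carbon-13 glucose pulse, since new labeling shows shutdown better than pool sizes. Start with an untreated versus treated pilot to confirm detection and extraction conditions with us.

1. Grow mycoplasma-free early trophozoites to 5 to 10% parasitemia at 2% hematocrit. Your 100 mL gives roughly ten samples of 100 million parasites. Collect four independent weekly batches.
2. Treat for two hours with vehicle, inhibitor at 1, 5 and 10 times IC50, or 10 µM fosmidomycin.
3. Switch to glucose-free RPMI with your usual supplements and 11 mM uniformly labeled glucose for four hours, maintaining treatment.
4. Chill rapidly, lyse with cold 0.1% saponin, wash twice in ice-cold PBS, and snap-freeze, keeping timing identical.
5. Store at -80 °C and ship on dry ice with parasite counts, treatment details and confirmation of an agreed inactivation method, since freezing is insufficient.

Also include unlabeled parasites, uninfected red cells and a cell-free processing blank. Take smears at harvest to check stage and health.

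Request DOXP, MEP, MEcPP and IPP/DMAPP, plus glycolytic intermediates. Loss of downstream labeling with preserved glycolysis indicates a specific block, though detection limits determine how complete you can call it. FPP and GGPP are scarce, and ubiquinone and dolichols label slowly, so give these a separate batch with larger pellets and longer labeling. Plasma and Albumax contain geranylgeraniol, which parasites can salvage, so unlabeled GGPP may persist despite a complete block. Use one supplement lot throughout, including for the IC50 that sets your doses.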